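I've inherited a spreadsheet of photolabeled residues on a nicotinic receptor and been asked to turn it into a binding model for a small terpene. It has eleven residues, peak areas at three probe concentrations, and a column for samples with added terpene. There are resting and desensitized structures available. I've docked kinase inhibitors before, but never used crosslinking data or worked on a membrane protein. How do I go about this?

Sort the residues into sites first, then dock into each site separately. Eleven residues probably represent several pockets plus some nonspecific labeling, so don't ask one pose to satisfy them all.

Find out which probe and receptor were used, whether agonist was present, and whether there are replicates. Check subunit and species numbering against the structures, since signal peptides often cause offsets, and ask which assignments are certain to a single residue.

Normalize each peak area to its labeled plus unmodified peptide or another measure of receptor loading. Compare each residue across conditions, because different peptides ionize differently. Prioritize those that terpene reduces reproducibly, say by half, especially if labeling begins to saturate. Keep uncompeted residues that label at low concentration and plateau as a second tier, since a weak ligand like a terpene may not displace the probe from a real site. Some will be probe-specific or nonspecific, so report them as unresolved and advance those that structural or functional data support. Linear, uncompeted labeling suggests background, although three concentrations won't give a reliable affinity. Increased labeling with terpene suggests a conformational change, which can also cause decreases.

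Next, map the residues onto both structures, using OPM or PPM to position the membrane. Look for clusters in the pore along M2, between subunits and within each helix bundle. Isolated hits on the outer face of M4 often reflect probe dissolved in lipid. Favor the desensitized structure if labeling followed prolonged agonist exposure, but dock into both.

Your usual docking software will do. Keep the whole pentamer, remove lipids occupying candidate pockets, and use a box about 20 Å wide around each cluster. Dock the probe first, keeping poses with its reactive atom within roughly 5 Å of labeled side chains, allowing a few more for flexibility. Then dock the correct terpene stereoisomer and look for overlap. Its pocket can lie one or two helical turns from the labeled residue, so widen the box if needed. Unlike kinase inhibitors, terpenes offer few directional contacts, so scores will barely distinguish poses.

Build the best candidates in a bilayer with CHARMM-GUI and run three simulations of a few hundred nanoseconds each. Tumbling within the pocket is normal. If MD is impractical, present the docking as a proposed site. Either way, finish with two or three mutations that would distinguish your candidates by electrophysiology. If some terpene response survives them, revisit the second tier.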